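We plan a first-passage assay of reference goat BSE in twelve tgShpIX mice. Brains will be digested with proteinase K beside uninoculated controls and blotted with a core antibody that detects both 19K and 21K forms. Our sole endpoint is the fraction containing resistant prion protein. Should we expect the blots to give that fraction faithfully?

Best answer: Incomplete digestion is the usual worry, but your uninoculated controls would expose it.

You are also reading a marker in a host that can alter it, which matters whenever the marker assigns identity. Tumour cells bearing the white-cell protein CD45, for example, get discarded as white cells. Similarly, goat BSE gives scrapie-like 21K in some tgShpIX brains, unlike in the same-sequence tg501 line, so identifying BSE takes efficiency comparisons across hosts as well as individual blots.

Your endpoint assigns no identity, however. Your antibody sees both forms, and a brain that switches from one to the other remains positive. So yes, expect a faithful count, probably with a few higher bands in it. Score each brain for resistant protein as usual, and divide the positives by the number tested.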